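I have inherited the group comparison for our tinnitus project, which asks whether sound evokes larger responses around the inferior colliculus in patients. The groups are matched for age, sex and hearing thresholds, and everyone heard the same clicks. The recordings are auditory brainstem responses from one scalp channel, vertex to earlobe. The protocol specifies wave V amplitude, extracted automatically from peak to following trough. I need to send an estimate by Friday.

My first thought is whether I need to try several anatomical outlines. That matters in fMRI of the colliculus, where someone defines a tiny region and averages a handful of its most active voxels. Hand tracings and templates offer different candidate voxels, and the change can move patients more than controls. With such data, I would vary the outline separately from voxel selection before believing an increase.

These amplitudes, though, come from a single scalp channel. Nobody draws a boundary or ranks voxels, so there is no mask for the answer to depend on. The ordinary analysis is appropriate.

I will apply the protocol's artifact rejection, average the sweeps for each person, and confirm with group labels hidden that the software has marked wave V sensibly. Then I will run the planned comparison and send both group means, their difference and its confidence interval. I will describe the outcome as wave V amplitude, since a scalp electrode does not isolate one nucleus. Nothing here calls for changing the plan.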